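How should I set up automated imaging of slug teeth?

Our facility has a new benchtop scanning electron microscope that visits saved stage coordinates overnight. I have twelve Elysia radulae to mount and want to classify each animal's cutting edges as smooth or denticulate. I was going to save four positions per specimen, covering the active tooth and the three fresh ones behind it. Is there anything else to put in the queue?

Add every other fully formed tooth you can reach, including the entire descending limb. Four teeth are only about a quarter of a sixteen-tooth radula, and a single Elysia can carry both edge types. Denticles may be present on a long-retired tooth even when the working one lacks them, so your queue could label a mixed animal smooth.

Mount the ribbons sideways to expose both limbs. Use an overview to assign numbers in both directions from the active tooth, then queue close-ups spanning each complete edge. Check that your benchtop resolves fine denticles on a specimen known to have them.

Next morning, log each position as denticulate, smooth or unscorable (obscured, dirty or broken), noting damage. Revisit apparently smooth edges at another tilt before accepting them. Report how many scorable teeth are denticulate in each limb of each slug, along with coverage and resolution.

Your classification also needs a third category, "smooth or finely denticulate within one radula", supported by numbered images of both states. Nobody knows how common this is, but wherever you find it, the character cannot separate species unaided.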